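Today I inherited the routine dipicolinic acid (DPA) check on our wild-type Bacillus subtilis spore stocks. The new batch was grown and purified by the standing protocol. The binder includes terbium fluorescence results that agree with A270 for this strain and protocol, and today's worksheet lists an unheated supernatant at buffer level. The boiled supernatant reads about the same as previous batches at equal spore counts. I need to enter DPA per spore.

Could something else be supplying this absorbance? That is a concern with an untested mutant or purification method, where material absorbing even without boiling can mask absent DPA. Here the strain and protocol have already been checked against terbium, and this batch's unheated sample shows no background. The ordinary reading is sound.

I will convert the buffer-blanked A270 using the DPA standard curve, allow for dilution, multiply by extract volume and divide by spore count. The batch goes into the log as comparable to earlier stocks, with no additional assay.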